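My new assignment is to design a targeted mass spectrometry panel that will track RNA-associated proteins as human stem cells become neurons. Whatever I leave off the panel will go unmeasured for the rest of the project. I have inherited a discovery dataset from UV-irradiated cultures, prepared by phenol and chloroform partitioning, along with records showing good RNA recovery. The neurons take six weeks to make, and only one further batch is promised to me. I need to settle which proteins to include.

The panel can only be as complete as the discovery list, and those RNA records do not tell me how complete it is. A transcript needs just a few attachments to partition, so UV can collect the RNA while leaving most of its protein behind. With so few neurons, I should redo discovery using light formaldehyde fixation, which yields far more protein.

First I will set aside cells for four small preparations: fixed, irradiated, uncrosslinked, and fixed without RNase. Loading the same fraction of each will let me measure the improvement. I want RNase-dependent hnRNP C and SRSF1 bands, and no actin or histone H3. This matters because the existing evidence is a small set of markers in HEK293T, which cannot vouch for neurons.

If that passes, I will give the main batch 10 minutes in 0.1% formaldehyde in PBS at room temperature, then 5 minutes in 125 mM glycine. Up to about 50 million cells go into 1 mL TRIzol with 200 µL chloroform. I will centrifuge and carry the interphase through three separations altogether.

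After methanol precipitation, the pellet goes into 100 µL of 100 mM triethylammonium bicarbonate containing 1 mM MgCl₂ and 1% SDS, at 95 °C for 20 minutes. I will cool it, digest with 2 µg RNase A/T1 at 37 °C for two hours, and continue overnight with a second 2 µg. A last separation puts the freed proteins in the organic layer, ready to precipitate and identify.

To select panel members, I will drop glycoproteins, since they partition regardless of RNA. My threshold will maximize true-positive rate minus false-positive rate on reference lists. I must not demand large ratios over uncrosslinked cells, or I will lose genuine proteins with RNA recognition motifs.

Some members may be indirect partners. I will label them all as RNA-associated until a UV experiment supports direct contact.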